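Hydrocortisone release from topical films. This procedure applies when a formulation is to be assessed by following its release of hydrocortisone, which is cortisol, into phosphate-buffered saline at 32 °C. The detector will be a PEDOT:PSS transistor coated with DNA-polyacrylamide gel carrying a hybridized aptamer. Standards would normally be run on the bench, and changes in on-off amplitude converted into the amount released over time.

1. Before using bench standards, test the detector at about 21, 25, 32 and 35 °C. Cortisol's signal can reverse over this span, so a bench calibration could read release as loss. The evidence covers only two sequences, so yours needs its own check.

2. Use one near-saturating dose, well above the solution dissociation constant, since immobilization can weaken apparent affinity. Record the amplitude change with its sign, against a baseline at the same temperature.

3. Include vehicle-only and nonspecific DNA controls. They should stay flat while the aptamer's response repeats. Controls that flip indicate an artifact.

4. At any silent temperature, run isothermal titration calorimetry against a dilution control. A silent aptamer can still bind in solution, so a flat trace doesn't justify discarding it.

5. If 32 °C gives a repeatable response, run both standards and release samples there. Otherwise, try reading withdrawn samples and standards at one controlled, responsive temperature. This workaround is unvalidated, so accept it only once known additions read back correctly.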